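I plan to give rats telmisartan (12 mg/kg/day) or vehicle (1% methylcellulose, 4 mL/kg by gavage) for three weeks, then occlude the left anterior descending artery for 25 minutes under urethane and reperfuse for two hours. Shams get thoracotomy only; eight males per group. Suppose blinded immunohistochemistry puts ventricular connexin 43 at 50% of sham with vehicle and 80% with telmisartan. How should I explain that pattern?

Ischaemia and reperfusion cause connexin 43 to be dephosphorylated, displaced from intercalated discs and degraded. Blocking AT1 receptors can limit this by reducing afterload, oxidative stress and inflammation, and telmisartan's partial PPARγ agonism may contribute.

Three weeks of gavage could alter cardiac injury through stress or the vehicle. However, both occluded groups receive the same handling, methylcellulose is essentially unabsorbed, and 4 mL/kg is a modest volume. Producing a 30-point gap would require a large difference in stress between identically handled groups, which is unlikely.

Staining also depends on how much sampled muscle survives. A smaller infarct could account for much of the difference, which would still be protection, but would not imply a specific action on gap junctions. Comparing matched regions of surviving myocardium would help separate these explanations.

The pattern is best explained as partial protection by telmisartan pretreatment against the loss of connexin 43 staining after ischaemia and reperfusion. The deficit falls from 50 to 20 percentage points, a reduction of 60%. Less angiotensin II-driven injury is the likeliest cause, although staining alone does not establish the pathway or show improved electrical coupling.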